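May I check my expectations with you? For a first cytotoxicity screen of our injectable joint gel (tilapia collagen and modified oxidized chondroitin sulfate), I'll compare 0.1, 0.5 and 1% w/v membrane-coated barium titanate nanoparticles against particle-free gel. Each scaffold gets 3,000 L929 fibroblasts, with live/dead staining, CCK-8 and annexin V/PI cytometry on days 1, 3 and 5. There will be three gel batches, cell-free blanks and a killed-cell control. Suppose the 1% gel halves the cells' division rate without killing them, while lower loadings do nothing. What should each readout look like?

Let's follow a fibroblast into the 1% gel. It spends its first hours recovering and attaching, then divides at half its neighbours' rate. Its membrane stays intact, its esterases work and it keeps phosphatidylserine on the inside. The death assays therefore have nothing extra to detect, while cell numbers gradually fall behind.

Could it be hardier than a chondrocyte? Possibly, and that matters for later claims about joint safety. But we've specified what happens to L929, so it changes none of these predictions.

Could the controls run out of room and let it catch up? With a doubling time of roughly one to two days in gel, 3,000 cells become about 17,000 to 100,000 by day 5. The upper end could crowd a small surface or saturate CCK-8, narrowing the late gap, but day 3 should still show it.

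Our cell's roughest moment comes when we release it for cytometry. Digestion and pipetting can make a healthy cell stain positive, although gentle, matched handling should give a modest background across groups. We should pool scaffolds for enough early events and use the cell-free gels to gate out particle debris.

So we expect live/dead images to be overwhelmingly green everywhere, with visibly fewer cells at 1% by days 3 and 5. Annexin V/PI should show similarly high double-negative fractions at every loading, with only the killed control strongly positive. Blank-corrected CCK-8 should rise in all living groups, with 0.1% and 0.5% tracking particle-free gel and 1% lagging. If controls double every two days and signal per cell holds steady, the 1% gel will read roughly 85%, 60% and 40% of control on days 1, 3 and 5. Daily doubling would give roughly 70%, 35% and 20% before any plateau. That lower signal reflects slower growth with preserved viability.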